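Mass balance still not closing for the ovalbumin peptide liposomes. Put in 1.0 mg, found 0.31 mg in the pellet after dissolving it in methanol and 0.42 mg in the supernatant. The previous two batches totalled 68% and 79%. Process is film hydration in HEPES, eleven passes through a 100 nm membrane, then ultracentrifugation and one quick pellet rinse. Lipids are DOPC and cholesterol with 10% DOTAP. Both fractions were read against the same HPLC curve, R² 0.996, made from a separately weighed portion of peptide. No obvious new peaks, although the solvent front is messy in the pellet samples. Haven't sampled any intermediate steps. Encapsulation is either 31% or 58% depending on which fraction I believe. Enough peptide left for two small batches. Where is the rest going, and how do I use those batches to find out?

My best bet is that much of the missing 27% stays in the extruder, as retained liquid or peptide and lipid on the membrane. Next come poor recovery from the methanol extract, the uncounted rinse, and material left on the flask and tubes. The 58% counts all these losses as encapsulated, so use 31% as your provisional yield, including surface-bound peptide.

1. Test the assay before spending a batch. Spike a little peptide standard into blank liposomes, dissolve as usual, and compare with the same amount in methanol and in your calibration solvent. Aim for 90 to 110% recovery. Low results in both methanol samples suggest peptide is eluting in that messy front or dissolving poorly, so inject less or dilute with aqueous mobile phase. Low recovery only with lipid points to extraction, so try isopropanol with 0.1% TFA.

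2. Assay the starting peptide solution. Weighing error or incomplete dissolution could mean you never had 1.0 mg.

3. Run the first batch unchanged as an audit. Sample after hydration and extrusion, then collect supernatant, rinse and pellet, weighing to get volumes. Dissolve every fraction with the verified solvent, since the supernatant may contain liposomes. Separately extract the flask, membrane and supports, syringes and centrifuge tube. The step where total peptide drops locates the loss.

4. Use the second batch to test the fix. For retained liquid, chase the extruder with buffer. For membrane deposits, pre-extrude through 400 and 200 nm, and lower the peptide concentration if it is aggregating. For flask residue, hydrate longer with more agitation. For tube losses, dissolve the pellet in its original tube and use low-binding plastic elsewhere.

If the spin remains the problem, separate a reserved portion on a small size exclusion column. Either way, report encapsulation as liposome-associated peptide divided by the measured total after extrusion, with process recovery alongside. If all the loss precedes the spin, your present batch would be about 42%.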